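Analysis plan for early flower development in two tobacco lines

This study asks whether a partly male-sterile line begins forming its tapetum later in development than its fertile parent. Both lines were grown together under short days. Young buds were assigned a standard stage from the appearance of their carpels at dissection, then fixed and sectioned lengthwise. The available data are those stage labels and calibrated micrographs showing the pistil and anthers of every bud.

Dissection stages will not define the comparison. The inner tapetum normally precedes carpel fusion by around two days under short days, so a real delay could lie hidden within the "unfused" class.

Each bud will receive separate scores for inner tapetum, outer tapetum and fusion, together with a pistil length measured from sections. We will plot each score against length and compare where the inner tapetum appears in each line. Buds with conflicting stage markers will be retained. Differences will be reported relative to pistil size, since the lines may grow at different rates.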